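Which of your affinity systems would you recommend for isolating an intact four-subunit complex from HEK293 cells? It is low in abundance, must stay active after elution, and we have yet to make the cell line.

I'd use a Twin-Strep tag with Strep-Tactin XT resin, available from IBA, because it captures dilute complexes cleanly and elutes gently with biotin.

- Tag an exposed terminus of a subunit unique to the complex, and check activity by transient transfection before making the line.
- Use a CRISPR knock-in to preserve stoichiometry, or an inducible Flp-In T-REx line for more material.
- Wash the cells well and add avidin to the lysate to block biotinylated contaminants.
- Lyse at pH 8 with 150 mM NaCl and 0.1% NP-40, keep everything cold, and elute with 50 mM biotin.

The best alternative is 3xFLAG with peptide elution, which also suits scarce complexes but costs more at scale. If partial assemblies are a problem, put it on a second subunit and purify sequentially.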